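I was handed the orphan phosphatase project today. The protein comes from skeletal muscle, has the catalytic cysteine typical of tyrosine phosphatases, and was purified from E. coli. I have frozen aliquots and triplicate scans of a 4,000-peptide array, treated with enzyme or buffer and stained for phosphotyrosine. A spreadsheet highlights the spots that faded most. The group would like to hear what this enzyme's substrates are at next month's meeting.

These numbers arise when an antibody reaches a phosphotyrosine and stays there through washing. A spot will fade if the phosphate is gone, but also if my protein is covering it or something carried over from E. coli has attacked the peptide. All three could favor particular sequences and repeat perfectly, so the triplicates don't settle it.

I need a catalytic mutant first. I'll run it beside buffer and active enzyme, matching protein concentrations, and take 1 − (treated signal/buffer signal) for every well-stained peptide. A dead enzyme can produce more hits than a live one. I mustn't just subtract its list, though, because changing the cysteine can make a trap for real substrates.

Next come reactions with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. I expect both to protect the signal. Since both could also keep the active site off the spots, masking would still be possible.

So I'll look for the protein itself, probing treated slides with an antibody against it. Another set, buffer slides included, gets 20 minutes in 6 M urea, 20 minutes in 3 M urea and water washes before phosphotyrosine staining. Spots that come back were covered. Those that stay dim have probably changed chemically.

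The slides may leave things unexplained, and I know of no general false-positive rate to lean on. Seeing product matters most, so I'll order soluble peptides now: the top hits, one non-hit drawn at random and a known substrate. I'll stop reactions at several times with 1% trifluoroacetic acid and quantify both forms by HPLC. Real hits should give product while the non-hit gives none.

For those that pass, I'll fit initial rates to v = kcat[E][S]/(KM + [S]) at concentrations spanning KM and compare kcat/KM with related phosphatases. If my best is only around 10³ M⁻¹ s⁻¹, the preferred substrate may not be a peptide, and I'll let structural relatives suggest metabolites to try.

For now, I'm relabeling the spreadsheet "candidates with reduced antibody signal" and marking any motif provisional.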